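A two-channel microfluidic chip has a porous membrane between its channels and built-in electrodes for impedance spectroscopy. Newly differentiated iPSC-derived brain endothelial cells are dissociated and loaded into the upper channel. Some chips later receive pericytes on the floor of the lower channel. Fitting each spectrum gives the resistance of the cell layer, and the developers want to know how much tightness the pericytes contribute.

Ions cross the layer through normal junctions and through imperfections left by poor attachment and spreading. These routes lie in parallel, so a simple model gives TEER = 1/(J + D), where J and D are their respective conductances per unit area.

Pericytes could raise TEER by lowering either term. If D equals J, merely eliminating D doubles the reading. Because J is tiny, such imperfections need not be visible, and the fitted resistance combines both routes. Comparing chips with and without pericytes therefore cannot distinguish repair from further tightening.

It follows that D must be minimized in the control. Load even fresh cells with 10 µM Y-27632, which promotes attachment and spreading. Flush both channels with inhibitor-free endothelial medium at 24 hours, then add pericytes. Track fitted layer resistance × membrane area for a week across at least three differentiations.

The evidence is limited and comes from filter inserts, so also load both chip groups without inhibitor. Enhancement is treated co-culture TEER minus treated monoculture TEER. A benefit appearing only in untreated chips, and stopping near the treated monoculture, indicates repair.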